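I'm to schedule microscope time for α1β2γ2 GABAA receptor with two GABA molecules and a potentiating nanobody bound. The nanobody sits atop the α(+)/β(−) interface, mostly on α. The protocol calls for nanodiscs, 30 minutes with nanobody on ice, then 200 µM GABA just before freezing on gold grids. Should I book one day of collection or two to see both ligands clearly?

Before counting particles, I notice that something which favours the ligand-bound shape meets the protein ahead of the ligand. Where that shape has a lid down over the site, the lid may come down on nothing, and a latecomer could be kept waiting however concentrated it is.

My lid is loop C, carried by β. The nanobody touches one β subunit on the face opposite its pocket, and can apparently tilt it enough to shut the loop. So I could freeze receptors holding one GABA, blame the weak second site on too few particles, and spend another day sharpening an empty cavity.

The evidence is thin, but I should plan on a potentiator added first being able to close the contacted subunit's pocket from a distance. I'll preincubate with 200 µM GABA, add the nanobody without diluting the agonist, and record both times. I'll book one day for that sample, refine without symmetry, and inspect the contacted pocket at a contour that shows strong GABA in the other. A second day is worth requesting if the surrounding side chains are too poorly resolved for that comparison.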